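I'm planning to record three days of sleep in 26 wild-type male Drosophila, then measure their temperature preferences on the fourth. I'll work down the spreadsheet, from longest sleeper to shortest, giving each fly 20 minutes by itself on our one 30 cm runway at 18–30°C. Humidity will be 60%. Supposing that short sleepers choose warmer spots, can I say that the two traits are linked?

Best answer: Your predictor also decides when each subject gets measured. In a lengthy series, that lets any steady change over time pass for a correlation with the predictor, and it can be a convincingly smooth one.

With handling, your series lasts more than nine hours. The longest sleepers go in the morning, when flies naturally choose cooler temperatures, and the shortest go late, when they choose warmer ones. You could get your proposed result even if sleep and preference were unrelated, so it wouldn't establish a link.

Shuffle the order, and then shrink the session so that the daily rise doesn't simply become noise. You can do this because individually tested flies have settled by about three minutes. Reading the temperature once at that point yields much the same value as holding them for 10–20 minutes, and requires no video. Put each fly in, leave it alone for three minutes, note the temperature at its position, and check the gradient after removing it. At ninety seconds of handling per fly, all 26 will be done inside two hours, ideally in the middle of their afternoon.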